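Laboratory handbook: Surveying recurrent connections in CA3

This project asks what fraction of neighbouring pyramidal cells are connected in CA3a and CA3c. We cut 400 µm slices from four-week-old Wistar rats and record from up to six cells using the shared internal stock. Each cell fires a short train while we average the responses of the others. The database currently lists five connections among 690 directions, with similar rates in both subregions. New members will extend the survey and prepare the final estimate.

A paired recording shows only the synapses still transmitting after the pipettes have arrived. Their arrival may matter, because ATP and GTP blown into the tissue are suspected of silencing CA3 connections. Technically sound recordings can return 1% or less when 4–5% is detectable by other means.

1. Alternate the shared stock with ATP/GTP-free internal, using a fresh slice for each. This is the decisive control, since noise, stability and intact inhibition cannot reveal masking.
2. Match age, temperature, subregion and cell spacing, because these can also alter the rate.
3. Use little pressure and few approaches to reduce spill. Log rundown, because cells lack their usual nucleotide supply.
4. Test roughly 500 directions per solution. Much smaller samples cannot reliably separate 1% from 4%.
5. Compute each rate as connections/directions, then the ratio of rates. Cluster intervals by rat, because pairs from one animal are not independent.
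6. Reconstruct filled cells. Common axon-to-dendrite contacts in unresponsive pairs weigh against truncation, but do not prove synapses.
7. When possible, avoid pipettes altogether by imaging a sparse, soma-targeted voltage indicator at 1 kHz. Room temperature helps spike detection. Require ten or more spontaneous spikes from sources and targets alike, because you must average on the source's spikes and normalise to the target's spike height.
8. Score fast-rising, slowly decaying signals that begin within about 2 ms, as expected of direct synapses. Exclude noisy directions and optical cross-talk, frequent within 50 µm, from both hits and totals, since they cannot be scored. Verify that unconnected neighbours show nothing and that AMPA receptor blockade removes responses. Expect weak inputs to escape detection.
9. Label uncontrolled figures as detection rates, name the solution and make no claim of sparseness. Apply no standard multiplier, because the effect's size is uncertain and the spill mechanism remains a hypothesis.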